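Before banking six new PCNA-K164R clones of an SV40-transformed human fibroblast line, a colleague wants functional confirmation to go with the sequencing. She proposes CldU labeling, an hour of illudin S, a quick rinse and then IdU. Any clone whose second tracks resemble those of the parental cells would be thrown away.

Put 3 h in drug-free medium between the rinse and the IdU. In a fibroblast line of this type, K164R tracks shorten only slightly at first, but significantly after that interval, when wild-type tracks do not. Her schedule could therefore condemn good clones. She should use 25 µM CldU for 30 min, 50 ng/ml illudin S for 1 h, the wait, and 250 µM IdU for 30 min, scoring the colors even when separated. Judge the clones on that delayed pulse, beside parental, vehicle and Polκ-depleted controls.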